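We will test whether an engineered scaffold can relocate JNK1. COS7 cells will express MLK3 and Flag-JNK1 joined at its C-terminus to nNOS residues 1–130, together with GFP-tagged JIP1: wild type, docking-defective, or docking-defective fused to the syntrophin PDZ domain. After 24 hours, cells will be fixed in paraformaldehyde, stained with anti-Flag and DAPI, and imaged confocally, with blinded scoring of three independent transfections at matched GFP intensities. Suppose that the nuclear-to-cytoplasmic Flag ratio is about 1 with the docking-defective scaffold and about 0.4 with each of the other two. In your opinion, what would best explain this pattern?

The nNOS segment does more than provide a handle: it adds roughly 14 kDa to JNK1 and could slow nuclear entry or bind endogenous partners. However, the same fusion is present in every condition, and it gives a ratio near 1 with the defective scaffold. To explain a fall to 0.4, its effect would have to depend on which scaffold is present, which is essentially the recruitment being tested.

MLK3 also does more than supply a signal, since JNK activation can change the kinase's localisation and the cell's shape. Activation would generally favour nuclear entry, though, and rounding severe enough to distort a confocal ratio this much would be visible. Fixation could mask Flag within complexes, but masking of scaffold-bound cytoplasmic kinase would raise the ratio. Matching GFP intensity makes scaffold abundance an unlikely explanation.

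The pattern is best explained by cytoplasmic retention of JNK1 on JIP1. Wild-type JIP1 holds the kinase through its natural docking motif, the mutant lets it distribute between both compartments, and the syntrophin PDZ domain restores retention by binding the nNOS β-finger, which residues 1–130 include. The engineered contact therefore relocates JNK1 about as effectively as natural docking at these expression levels.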